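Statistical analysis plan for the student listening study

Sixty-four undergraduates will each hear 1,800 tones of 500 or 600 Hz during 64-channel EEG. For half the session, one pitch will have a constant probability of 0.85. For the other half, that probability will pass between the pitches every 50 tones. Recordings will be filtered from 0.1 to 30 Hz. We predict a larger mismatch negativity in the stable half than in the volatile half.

Our primary labels will require a history of two identical tones. In either half, a deviant is a change of pitch after a run of at least two, and a standard is the third tone of a run.

The reason is trial yield. Expected deviants number about N(pᵏq + qᵏp), where N is the number of independent tones, p and q are their probabilities, and k is the required history. With 900 tones per half, the familiar k = 5 gives about 60, whereas k = 2 gives about 115. We will verify the counts for both tone types in the actual playlists and recount after rejecting artefacts.

Sixty trials would readily establish a mismatch negativity. Our prediction, however, concerns a smaller quantity assembled from four averages. Its standard error per student is σ√(1/n₁ + 1/n₂ + 1/n₃ + 1/n₄), with σ denoting single-trial noise and n the trials in each average. This is about 0.26σ with five predecessors and 0.19σ with two, a gain that can decide whether a real effect is detected.

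Retaining trials matters particularly because our filter leaves slow drift in σ. We will not raise the cutoff to compensate, since that could alter the waveform and where effects appear.

For each student, we will compute deviant minus standard at Cz, C1 and C2 over 170–210 ms, then compare halves with a paired test. A prespecified sensitivity analysis will use five predecessors. If its effect size is similar but its confidence interval is broader, we will read that as reduced power. A strong overall mismatch will not be taken to validate a null interaction. We will also equate preceding run lengths across halves to check for a local repetition effect.

Evidence for this threshold is limited to one paradigm in young men, and another threshold might do better. Both sets of estimates will be published.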